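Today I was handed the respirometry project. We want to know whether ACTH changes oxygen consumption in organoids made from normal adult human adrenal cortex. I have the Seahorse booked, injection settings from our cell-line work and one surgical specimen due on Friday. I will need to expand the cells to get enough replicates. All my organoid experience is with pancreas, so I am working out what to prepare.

I must drop my Matrigel habit, because embedded adrenal cortex cells grow adherently and most are lost on splitting. They make organoids by self-assembly, which gel probably impedes. I will coat 24-well plates with 1.6% Pluronic F-127 for two hours, wash twice with PBS and seed 30,000 cells per well in growth medium without matrix. I will keep the floating clusters at each three-day feed and assay by passage three, before expansion fades. The evidence is thin, so I will count cells in and out at every split.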